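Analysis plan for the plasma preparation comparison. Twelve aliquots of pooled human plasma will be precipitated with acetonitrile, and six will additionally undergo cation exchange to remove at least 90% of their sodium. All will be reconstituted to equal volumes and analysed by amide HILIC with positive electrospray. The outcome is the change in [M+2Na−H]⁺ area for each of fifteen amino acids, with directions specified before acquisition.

Hypotheses will follow elution relative to the sodium formate cluster, m/z 226.95. We predict increased areas for polar amino acids eluting after sodium, decreases only for the earliest, least polar ones (phenylalanine, leucine and tryptophan), and possibly no change for valine. A uniform decrease is not assumed, because sodium also suppresses ionization, and recovered efficiency can outweigh a smaller adduct fraction while residual sodium still forms adducts. As supporting evidence is sparse, tests will be two-sided. We will compare absolute areas, since adduct-to-protonated ratios could conceal an increase.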